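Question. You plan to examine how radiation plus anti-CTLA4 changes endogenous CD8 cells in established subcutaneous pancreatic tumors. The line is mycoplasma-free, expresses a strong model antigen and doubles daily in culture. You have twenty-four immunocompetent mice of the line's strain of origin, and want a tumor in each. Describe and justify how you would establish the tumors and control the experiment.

Model answer. Strain mismatch is no concern, because the line and hosts share a background.

The difficulty is that one population is an obstacle at the start and the subject at the end. An immune response can wipe out a newly placed graft, whereas suspending it briefly lets the graft settle. The response can still develop afterwards, probably because its stimulus remains. Here, unchecked CD8 cells recognising the model antigen would slow or reject tumors and shrink the groups.

On day 0, I would inject 2.5–5 million cells and give 200 µg of depleting anti-CD8 intraperitoneally, without repeating it. This can produce complete take. I would verify depletion and recovery in blood, using a staining antibody that the depleting one does not block. Treatment would begin at about three weeks, when CD8 cells should be numerous in tumors and express exhaustion markers such as PD-1.

Restored numbers need not mean restored curability. Transient interference at implantation can abolish cures by this combination, although this particular schedule is untested. I would therefore request additional mice as undepleted controls, give them the same therapy, and compare both responses and the residency marker CD103 on tumor-specific CD8 cells.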